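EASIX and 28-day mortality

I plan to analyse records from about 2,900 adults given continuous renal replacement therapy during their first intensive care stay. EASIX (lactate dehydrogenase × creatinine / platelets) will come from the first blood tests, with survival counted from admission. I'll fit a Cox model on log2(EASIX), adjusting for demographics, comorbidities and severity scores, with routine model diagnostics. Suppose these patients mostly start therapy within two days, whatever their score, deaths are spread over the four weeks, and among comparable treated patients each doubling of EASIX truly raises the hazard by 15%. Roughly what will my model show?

Your Cox coefficient responds to whether each patient who dies had a higher EASIX than comparable patients still at risk that day. The score reflects cell injury, renal impairment and platelet depletion, so the question is what else could create or hide that ranking.

One candidate is that everyone had to survive until therapy began. Counting from admission puts patients in early risk sets when they could not have died and still entered your cohort. To distort the coefficient appreciably, that waiting time would need to vary with EASIX and overlap a substantial share of the deaths. Here it is mostly under two days, unrelated to score, and deaths span four weeks. It will make the earliest absolute hazard look too low, but barely alter the comparison between scores. If EASIX had no association with mortality, this waiting time would still leave you with a hazard ratio near 1. You can confirm this by using delayed entry at therapy initiation.

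Your severity scores may also share creatinine and platelets with EASIX. That overlap costs some precision, but your assumed 15% already applies among comparable patients, so adjustment should not remove it.

You should see a hazard ratio of about 1.15 per doubling. As a rough estimate, with 1,000 deaths and a standard deviation of 1.5 to 2 doublings after adjustment, the 95% interval would be around 1.11 to 1.19. That describes prognosis among patients who receive continuous renal replacement therapy.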